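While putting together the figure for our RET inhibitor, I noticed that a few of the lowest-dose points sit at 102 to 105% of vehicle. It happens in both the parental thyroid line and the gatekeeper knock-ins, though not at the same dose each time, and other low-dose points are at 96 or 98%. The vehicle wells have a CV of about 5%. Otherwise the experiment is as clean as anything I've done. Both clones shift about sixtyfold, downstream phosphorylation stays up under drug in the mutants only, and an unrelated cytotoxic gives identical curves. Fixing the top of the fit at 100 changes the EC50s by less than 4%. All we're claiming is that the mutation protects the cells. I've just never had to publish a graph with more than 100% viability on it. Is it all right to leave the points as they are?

Yes, leave them exactly as they are. Your 100% is the mean of the vehicle wells, so wells given an ineffective dose should scatter on both sides of it. With a CV of 5%, values from 96 to 105% are just what you'd expect, and the high ones don't track with dose or genotype. Readers see this on dose-response curves all the time. Capping or removing those points would bias the data.

For the figure, label the axis "Viability (% of vehicle)" and let it run to about 120% so that no points or error bars are clipped. Show the individual replicates or the mean with SD, and say in the legend how many independent experiments they represent.

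Either fit is defensible, since a change of under 4% is immaterial beside a sixtyfold shift. I'd fix the top at 100, as the data are normalised to vehicle, and treat every line the same way. If you've already made the figure with the top floating, keep that. The methods need only something like, "Viability was normalised to the mean of vehicle-treated wells for each cell line and fitted with a four-parameter logistic model with the top constrained to 100%." Report the EC50s with confidence intervals and the fold shift for each clone. The points above 100% need no comment.

Two concordant clones, preserved phosphorylation under drug and an unchanged response to an unrelated cytotoxic support your claim well. Go ahead and finish the figure.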